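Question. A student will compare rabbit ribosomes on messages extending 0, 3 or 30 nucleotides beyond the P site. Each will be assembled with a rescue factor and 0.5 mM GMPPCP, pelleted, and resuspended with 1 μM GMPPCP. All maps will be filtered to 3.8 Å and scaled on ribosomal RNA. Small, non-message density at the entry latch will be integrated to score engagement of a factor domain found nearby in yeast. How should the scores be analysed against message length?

Model answer. Differences in map quality might seem the obvious hazard, but common filtering and scaling largely take care of them. The deeper difficulty is that the variable under study also decides whether a pocket is open to the solution. When a pocket opens in the presence of an abundant mimic of its ligand, incidental binding can track the variable just as a biological response would. Giving every sample the same additive does not cancel this.

The two short messages leave the latch free, whereas the long one threads through it. GMPPCP could therefore add density only in the short-message samples. Their scores would be inflated, and the student would conclude that the domain senses truncation, even if it never touches the latch.

Identity must be settled before any trend is fitted. Limited evidence suggests that nucleotide supplied during assembly can stay at a vacant latch through pelleting and a nominal 500-fold dilution, so it takes priority over the yeast domain as an explanation for compact density. The student should measure each feature against a nucleotide in the same map, remembering that a triphosphate is about 0.5 kDa and a 70-residue domain about 8 kDa. Isolated, nucleotide-sized features should be fitted with GMPPCP, then with other additives and ions, and validated against the half-map not used in refinement.

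The direct test is a short-message sample with GMPPCP omitted or substituted, checking that the factor is still bound. A retained nucleotide's density should disappear or change. Features that fit GMPPCP should be excluded from the engagement scores and reported as probable artifacts of reconstitution at 0.5 mM.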